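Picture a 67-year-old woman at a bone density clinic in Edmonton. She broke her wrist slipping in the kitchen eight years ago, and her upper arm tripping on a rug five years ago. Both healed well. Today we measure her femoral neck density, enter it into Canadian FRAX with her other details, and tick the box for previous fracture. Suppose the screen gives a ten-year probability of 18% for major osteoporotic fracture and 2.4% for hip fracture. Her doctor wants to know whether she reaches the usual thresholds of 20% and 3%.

Most of you will say no, because we have already told the calculator about her fractures. But what would we have entered if she had broken only the wrist? We would have ticked the very same box. Number and site still matter years later, beyond what bone density reveals, and the box carries neither.

So begin with the history. Count the separate low-trauma fractures that were diagnosed clinically, setting aside the skull, neck, hands, ankles and feet. Note whether any was vertebral. Our patient has two, and they count as multiple although neither involved the hip or spine.

Run FRAX just as we did, and then ask two questions in order. Has she had at least two fractures? If so, multiply the major probability by 1.3 and the hip probability by 1.7, and stop there, even if one was vertebral. If not, has she had a clinical vertebral fracture? Then multiply the major probability by 1.3 and leave the hip figure alone. If both answers are no, keep the original numbers. Surprisingly, that includes a single old hip fracture, perhaps because age and low density already capture a survivor's risk.

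Look at the thresholds last. Her 18% becomes 23.4%, and her 2.4% becomes about 4.1%. She is above both, so her doctor gets the opposite answer.

Record the original figures too, because these are approximate corrections. They rest mostly on women referred for scans and have not been validated externally. The hip factor is particularly uncertain, and the excess after exactly two fractures may be somewhat smaller.

Finally, remember whom this is for: people aged 40 or over whose fractures are all more than two years old. Newer fractures need a separate recency adjustment. Do not assume that the factors carry over to another country's model, to FRAX without bone density, or to silent vertebral fractures discovered on an image.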